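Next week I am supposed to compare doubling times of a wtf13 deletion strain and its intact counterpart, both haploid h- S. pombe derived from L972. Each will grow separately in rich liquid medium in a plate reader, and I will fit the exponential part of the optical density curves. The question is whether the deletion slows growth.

Seeing wtf13 reminds me that some lab stocks carry wtf18-2, whose antidote can hide drive by keeping otherwise doomed spores alive. For a transmission cross, I would sequence both parents' closest antidote-only paralogs and delete that allele. Here, though, I have separate haploid cultures of one mating type dividing vegetatively. They will form no spores, so protection from spore killing has no bearing on my measurement. I will run replicate cultures with blanks, calculate each doubling time as ln 2 divided by the fitted growth rate, and compare the strains as planned.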